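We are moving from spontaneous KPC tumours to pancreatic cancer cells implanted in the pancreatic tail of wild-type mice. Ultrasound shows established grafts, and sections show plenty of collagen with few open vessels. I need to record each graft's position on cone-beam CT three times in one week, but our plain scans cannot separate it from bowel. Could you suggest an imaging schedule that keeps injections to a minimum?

Give a few mice with confirmed grafts intravenous Fenestra LC, and wait a full 24 hours before judging whether it works. Although sold for liver imaging, it slowly accumulates in spontaneous KPC tumours, making some regions about as bright as liver. Dense collagen and poor perfusion are therefore no reason to dismiss it. A scan at one hour would mainly show vessels, and intravenous iohexol clears within minutes.

Support for this uptake is qualitative and confined to the spontaneous model, so your grafts need their own validation.

1. Use the supplier's dose for the pilot, injecting the day before imaging.
2. Acquire at about 60 kV and 0.8 mA with 1440 projections. Allow roughly 6 cGy for each scan.
3. Check that liver and spleen are bright, and take kidney as your example of low uptake.
4. Search the pancreatic tail for a mottled mass. Trace the neighbouring spleen and liver by shape and position, since their brightness may match the graft's. Draw around the dim patches as well, because thresholding could lose them.
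5. Compare the position with ultrasound.
6. Before later sessions, inspect the remaining contrast and reinject only if needed. In spontaneous tumours, one dose can last six days or more, with the border eventually brightest.
7. At the pilot's endpoint, scan each excised graft alongside liver, spleen and kidney to establish that the signal lies within it. Enhancement alone cannot separate cancer from diseased pancreas next to it.

If the grafts enhance, one injection may cover your week. If they do not, give 250 µl of iohexol intraperitoneally and scan about eight minutes later, using prior ultrasound to identify the outlined mass. That contrast fades in 30 to 60 minutes, so it needs repeating at every visit. Oral iohexol adds nothing.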